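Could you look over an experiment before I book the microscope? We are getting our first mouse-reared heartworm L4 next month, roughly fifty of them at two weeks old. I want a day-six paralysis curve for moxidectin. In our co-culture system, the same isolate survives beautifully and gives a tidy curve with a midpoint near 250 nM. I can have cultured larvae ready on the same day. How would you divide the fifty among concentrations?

Most people would start with threefold steps on either side of 250 nM, and they would probably get a flat line. Larvae grown in a host can need a hundred times more moxidectin, or beyond. Your cultured larvae survive well but develop poorly, and that frailty is the likely, though unproven, reason for their sensitivity.

The decision that matters most is to go two to three logs above your present midpoint. Put about seven larvae each into vehicle and 0.3, 3, 10, 30, 60 and 100 µM. Make up the highest doses in complete medium ahead of time and look for precipitate. Make room for 200 µM only if it remains dissolved. Give the control your highest solvent percentage, and describe all concentrations as nominal.

Run the cultured larvae in parallel, comparing length and moulting between sources.

Fit percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). If no dose reaches 50%, state that the IC50 exceeds your highest usable concentration. If there is no upper plateau, label it approximate. Expect tens of micromolar, although the evidence is too sparse to promise an exact value.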